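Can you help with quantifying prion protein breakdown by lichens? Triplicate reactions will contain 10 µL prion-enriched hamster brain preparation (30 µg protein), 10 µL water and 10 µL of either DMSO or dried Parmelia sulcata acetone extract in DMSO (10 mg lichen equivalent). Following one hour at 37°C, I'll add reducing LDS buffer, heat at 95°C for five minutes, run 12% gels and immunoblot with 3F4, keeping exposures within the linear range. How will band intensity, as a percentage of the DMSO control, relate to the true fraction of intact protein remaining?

Band intensity reports protein that enters the gel, transfers and retains the 3F4 epitope, so the question is whether anything besides cleavage changes those properties. Water, tubes and incubation are shared between treatments. DMSO makes up a third of each reaction and could affect aggregation or adsorption, but it is matched in the control. Adding LDS and heating in the reaction tube should recover both aggregated and wall-bound protein.

The unmatched ingredient is the extract, whose phenolic compounds might precipitate protein, disturb migration or mask the epitope. To mimic substantial breakdown, they would have to keep much of the protein undetectable after heating in excess detergent and reductant. These are mostly small molecules, which should separate from prion protein on a 12% gel well before antibody is applied. Aldehydes such as salazinic acid can react with lysines, including the one in the epitope, but the resulting Schiff bases are reversible, and thiol reductants do not fix them as borohydride would. Large, persistent masking is therefore the less likely outcome. Adding extract to an already denatured control just before its final heating would check this cheaply.

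Denaturation could also briefly expose the protein to any detergent-tolerant protease in the extract. Prompt transfer to 95°C keeps that interval very short compared with the hour of incubation, so its contribution should be small.

With exposures in the linear range, intensity relative to the DMSO control on the same blot should approximately equal the fraction of intact protein remaining: a 30% signal means roughly 30% remains. The same molecular weight region, covering all starting glycoforms, should be measured in each lane, excluding smaller fragments that retain the epitope. Loss of those bands indicates cleavage, although it does not establish complete digestion or loss of infectivity.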